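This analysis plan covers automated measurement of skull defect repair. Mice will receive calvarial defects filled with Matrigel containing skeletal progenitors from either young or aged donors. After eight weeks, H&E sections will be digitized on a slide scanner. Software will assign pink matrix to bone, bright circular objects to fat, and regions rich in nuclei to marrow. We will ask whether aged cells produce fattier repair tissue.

The software's classes will be validated before groups are compared. Brightness and circularity cannot reliably separate emptied adipocytes from gel remnants, so slower gel clearance could register as fattier repair.

1. Part of each defect will be reserved for cryosections and Oil Red O, which fails after paraffin processing. Sections adjoining the scanned ones will be stained for perilipin. Fat-containing bone, decalcified and processed identically, will control both stains.
2. The fat endpoint will include only perilipin-rimmed objects corroborated by lipid staining. Doubly negative objects will form a separate class, probable residual matrix, and untested objects will stay unclassified.
3. Nuclear density also captures inflammation. Regions will be called marrow-like only if they share native marrow's mixed precursors, megakaryocytes and sinusoids, supported by progenitor cytometry on fresh samples.
4. Attribution to implanted cells will require a donor marker, since host bone borders the defect.

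This mimicry is documented only narrowly, and gel is its inferred cause. Our defects may contain real fat, so the stains will settle the matter in each age group.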